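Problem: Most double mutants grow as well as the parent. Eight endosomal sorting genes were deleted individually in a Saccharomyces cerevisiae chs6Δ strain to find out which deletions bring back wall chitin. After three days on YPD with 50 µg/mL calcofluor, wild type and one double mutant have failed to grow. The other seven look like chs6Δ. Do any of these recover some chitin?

Likely cause: YPD at this dose can hide partial restoration. Avoid doubling the dye, since 100 µg/mL on YPD can inhibit trafficking mutants that have gained no chitin.

Remedy: Switch to neutral-buffered synthetic complete medium, on which cells reportedly make more chitin.

1. Sterilize 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar in 900 mL.
2. Cool, then add 100 mL sterile 0.7 M potassium phosphate, pH 7.0, to prevent dye precipitation. Add calcofluor to 50 µg/mL, leaving some plates dye-free.
3. Spot tenfold dilutions beside wild type, chs6Δ, chs6Δ apl2Δ (strong positive), chs6Δ apl6Δ (weak positive) and chs6Δ apl1Δ (nonspecific control).
4. Score after two and three days at 30°C. Keep strains with reproducible, dye-dependent inhibition relative to chs6Δ, even if YPD showed nothing.

Check: The evidence is limited to a few mutants in one background. Pilot the controls and use the lowest dose that distinguishes the weak positive from chs6Δ while sparing the nonspecific control. Measure chitin in candidates and doubtful negatives before reporting restoration.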